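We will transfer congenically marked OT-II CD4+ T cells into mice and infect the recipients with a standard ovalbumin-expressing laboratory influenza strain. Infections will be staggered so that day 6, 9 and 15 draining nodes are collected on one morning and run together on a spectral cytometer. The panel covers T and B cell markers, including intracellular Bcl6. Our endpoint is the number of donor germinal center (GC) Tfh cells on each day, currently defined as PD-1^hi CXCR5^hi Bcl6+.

The harvests straddle GC formation, which in influenza starts after day 7. Donor cells can satisfy the current definition on day 6 while expressing no more Bcl6 than their intermediate PD-1+ CXCR5+ neighbors. By day 15, cells in that same gate should express far more. A positive-or-negative call would merge these stages, so we will revise the endpoint.

After unmixing, one set of PD-1 and CXCR5 boundaries will be applied to all CD44^hi donor cells. Naive host CD4+ cells will supply the baseline. For each recipient, we will divide the baseline-subtracted mean Bcl6 intensity of the high gate by that of the intermediate gate, and tabulate the uncorrected intensities alongside. We will also count host GC B cells and examine nodes from parallel recipients for GL7+ IgD-negative regions.

Donor cells will count as GC-Tfh only when the quotient is clearly above 1 and GCs are demonstrable. Other high-gate cells will be listed separately.

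Agreement among laboratories is incomplete, so we will check that the quotient actually rises with GC development in these recipients.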